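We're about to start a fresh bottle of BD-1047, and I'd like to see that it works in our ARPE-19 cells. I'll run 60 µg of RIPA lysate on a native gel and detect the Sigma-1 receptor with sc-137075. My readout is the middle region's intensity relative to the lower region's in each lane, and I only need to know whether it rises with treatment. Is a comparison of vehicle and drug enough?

Yes, that comparison answers your question. These blots mislead when the top region, which is background that remains in knockout cells, gets counted as oligomer. Your readout uses only the middle and lower regions, so the top never enters it.

Treat intact cells with vehicle or 2 µM of the new BD-1047 for three hours. Lyse in RIPA with protease inhibitors, then centrifuge for 20 minutes at 20,000 × g and 4 °C. Put equal amounts of unheated lysate on a 4–16% native gel and run it in 0.5× TBE for 4–5 hours at 100 V and 4 °C. After a two-hour transfer to PVDF at 300 mA, incubate with sc-137075 at 1:1,000 overnight at 4 °C, followed by anti-mouse HRP.

Measure your two regions on an unsaturated exposure and compare the ratios as planned. If treatment moves signal from the lower region into the middle, the new bottle is having the expected effect and you can start using it.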